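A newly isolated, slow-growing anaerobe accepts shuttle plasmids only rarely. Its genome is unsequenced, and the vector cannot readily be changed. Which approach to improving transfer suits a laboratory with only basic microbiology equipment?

I would try conjugation from E. coli, giving the recipient a brief stress just before mating and comparing heat with ethanol, since the useful stress differs between organisms. Restriction of incoming DNA is the likeliest barrier, and heat can temporarily weaken it without your knowing the enzymes involved. Ethanol can help where heat does not, as in at least one Fusobacterium animalis strain, though its mechanism is unclear and it may not suit your isolate. Neither needs more than a water bath and centrifuge. Your vector must carry an oriT that the donor can mobilise.

For a first trial:

- Grow the recipient to mid-exponential phase, and pre-reduce all media. Allow a billion or more cells per mating, since transfer is rare.
- Hold small, sealed anaerobic aliquots at about 5, 10 and 15°C above their growth temperature for five to ten minutes, keeping one untreated. Cool them before adding donor.
- Give another aliquot 12% (vol/vol) ethanol for 15 minutes as a starting dose, and wash it out before adding donor.
- Wash the donor free of antibiotics, mix at roughly 1:1 and 5:1 donor to recipient, and spot concentrated cells on nonselective agar for 24 hours anaerobically.
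- Recover for a few hours in broth, then plate with plasmid selection and donor counterselection. A diaminopimelate-requiring donor makes this easy, provided you supplement the mating plates.
- Include a no-donor control, count surviving recipients, and incubate two to three times longer than usual.

Choose the treatment giving the most confirmed transconjugants. If viability falls more than about tenfold without a gain, use a milder or shorter treatment.

If neither stress helps, compare donors with different methylation, including a dam/dcm-deficient strain, since some recipients attack methylated DNA. If the vector lacks an oriT, you will need to borrow an electroporator, and can try the same heat and methylation comparisons there. Plasmid recovered from one of your rare successes is also informative, because much better transformation with it points to restriction.

Freeze those rare successes, as they may be unusually receptive variants. Cure one by passage without antibiotic and test whether it accepts the plasmid more readily. Should all this fail, outsourced methylation-aware sequencing is fairly inexpensive and can show which protective methylases your donor needs.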